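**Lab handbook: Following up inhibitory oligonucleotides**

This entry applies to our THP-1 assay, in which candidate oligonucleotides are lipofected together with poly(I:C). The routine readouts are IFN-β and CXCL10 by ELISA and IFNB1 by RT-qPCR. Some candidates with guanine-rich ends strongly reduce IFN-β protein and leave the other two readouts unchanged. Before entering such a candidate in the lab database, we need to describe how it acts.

A hasty entry would read "selective, nontoxic interferon inhibitor" and could be wrong on both counts. CXCL10 secretion can persist in dying cultures whose overall translation has collapsed.

1. Run a control with thymines replacing the terminal guanines, matched by mass, to separate sequence effects from DNA load. Include untreated cells.
2. Measure viability, because CXCL10 cannot report it.
3. At roughly eight hours, add 100 µg/ml cycloheximide to hold ribosomes on their messages. Resolve cytosolic lysate through 10–50% sucrose and read absorbance at 254 nm. Depleted polysomes reveal a general block.
4. Take about four fractions and spike them equally with foreign RNA before extraction, which corrects for uneven recovery.
5. After RT-qPCR, express each fraction's 2^(Ct_spike − Ct_target) as a share of that transcript's total. A lighter IFNB1 distribution with a heavier CXCL10 distribution identifies selective escape.
6. Test additional batches, because some also depress interferon mRNA and CXCL10.
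7. Record translation and viability separately, since it is unknown whether shutdown causes or follows cell death.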